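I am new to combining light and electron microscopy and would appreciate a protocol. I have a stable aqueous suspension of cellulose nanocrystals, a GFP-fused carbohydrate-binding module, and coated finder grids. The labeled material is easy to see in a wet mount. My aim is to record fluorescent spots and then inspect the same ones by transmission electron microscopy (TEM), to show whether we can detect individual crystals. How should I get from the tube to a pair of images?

The step that matters most is putting the crystals in about 1% gelatin before they reach the grid. Fluorescence has to precede TEM because the beam damages the sample, and GFP loses much of its brightness when dried from water. Yet drying between the images lets crystals wander and aggregate, which no alignment can repair. Gelatin preserves their spacing, positions and signal, and TEM can still see them.

Start by incubating crystals at 0.002 mg/mL with your binding module at 0.05 mg/mL for 30 minutes at room temperature. Stir in an equal mass of 2% gelatin, using roughly 50 µL of each. Food-grade gelatin is fine. Give the mixture 15 minutes at 45 °C and let it return to room temperature. Pipette 5 µL onto a Formvar/carbon finder grid, allow 2 minutes for settling, and blot away the excess.

Go straight to a widefield microscope with a GFP or FITC filter. Map landmarks at 10×, then capture spots with a 40×/0.95 air objective, staying inside the openings to avoid background from the bars. When the grid has dried, find those places in TEM. Skip washing and staining, since either could set the crystals loose.

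Believe a match only if the surrounding spots line up as well. Then let TEM tell you whether it is one crystal, because anything within about 200 nm merges optically. Crowded spots call for dilution, and murky TEM images call for more blotting.

Include gelatin alone as a blank. Also prepare a negatively stained grid without gelatin and use it for sizing, since embedded crystals may measure longer.

The method rests on few observations, and its positional accuracy is unmeasured, so inspect your overlays closely. Success will show that single crystals are detectable, but will not establish what proportion you detect or whether you could see them in tissue.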